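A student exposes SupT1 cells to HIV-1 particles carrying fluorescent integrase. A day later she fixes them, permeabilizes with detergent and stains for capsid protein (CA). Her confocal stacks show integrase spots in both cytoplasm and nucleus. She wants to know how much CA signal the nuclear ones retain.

**What determines nuclear brightness?** Antibodies report accessible CA, and host CPSF6 covers nuclear capsids, mimicking uncoating.

**What should she change?** She should displace CPSF6 in live cells (15 µM PF74, 2 hours), fix with formaldehyde, then apply ice-cold methanol for 10 minutes. SupT1 and primary CD4+ T cells need both treatments, whereas HeLa-derived cells need either. Other cells, including macrophages, require validation.

**What could PF74 distort?** It can open capsids, expose DNA and move complexes from speckles, so measure those properties without it. Use the shortest effective pulse and, because spot loss is disputed, compare counts with DMSO controls.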